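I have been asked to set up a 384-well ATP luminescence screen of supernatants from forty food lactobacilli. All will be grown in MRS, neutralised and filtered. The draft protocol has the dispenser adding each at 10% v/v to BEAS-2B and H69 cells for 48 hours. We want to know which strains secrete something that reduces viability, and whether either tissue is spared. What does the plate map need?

First I must titrate sterile, pH-matched MRS on each line. I will run twofold steps from 40% to under 0.1% in our medium for the full 48 hours, including untreated wells and cell-free blanks. Each line's limit is the highest concentration that keeps about 90% of its untreated luminescence.

The draft dose worries me. By MTT, about 3% plain broth halves the BEAS-2B signal within a day. H69 takes ten times more, perhaps owing to stronger enzymatic and antioxidant protection, yet even it loses about a third after two days in 10%. Broth accounts for most of the toxicity of buffered L. reuteri supernatant, and it could make all forty of our strains look selective. ATP is a different readout, so I need my own limits.

Adding a 10% broth column would expose any injury without preventing it. If 10% fails, paired supernatant and broth dilutions from 4% to 0.0625% are worth a go, although activity might fade too. I will book the broth plate first and rank strains against matched broth only where both lines tolerate it.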